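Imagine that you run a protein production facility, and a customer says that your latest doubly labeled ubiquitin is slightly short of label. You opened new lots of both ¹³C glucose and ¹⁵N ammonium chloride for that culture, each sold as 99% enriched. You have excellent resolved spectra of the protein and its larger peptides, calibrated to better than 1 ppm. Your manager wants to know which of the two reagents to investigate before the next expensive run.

A hasty answer could blame the wrong bottle. You edit the abundances in MATLAB's isotopicdist, the peaks don't line up, and you loosen the tolerance, assuming the instrument drifted. But missing carbon label and missing nitrogen label give almost the same envelope. Their shifts differ by just 6.3 mDa, and you have thrown that clue away.

Suspect the simulation first. Used that way near full enrichment, it can be off by upward of 5 ppm for peptides and 15 ppm for proteins. Those figures aren't widely confirmed, so check for yourself. Take the unlabeled monoisotopic mass, add 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen, and see whether a 100% simulation lands well within 1 ppm.

Then switch to a direct centroid calculator, such as emass, and give it the same test. Vary both enrichments, finishing in steps of 0.1 percentage point. Scale both patterns to 100, match within 1 ppm, score absent peaks as zero, and minimize the root-mean-square difference. If you get one compact minimum, you can see which element falls short, and that tells you which bottle to test.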